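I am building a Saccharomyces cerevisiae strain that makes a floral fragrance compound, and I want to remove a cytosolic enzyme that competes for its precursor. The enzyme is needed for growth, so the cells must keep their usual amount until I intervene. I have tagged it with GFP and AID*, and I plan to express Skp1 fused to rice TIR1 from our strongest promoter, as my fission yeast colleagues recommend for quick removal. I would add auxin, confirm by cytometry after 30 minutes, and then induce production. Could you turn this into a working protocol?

The fusion suits your enzyme, but allow it about three hours. Although tethering Skp1 ought to help the ligase assemble and does help in fission yeast, it can weaken degradation in S. cerevisiae. Its advantage is that it leaves the target almost untouched before auxin. Plain TIR1 is faster, but may remove roughly a third beforehand. Your 30-minute check could make a useful strain look like a failure.

1. Build matched strains with the fusion, plain TIR1 and no receptor. Switch to a medium-strength promoter, because strong expression encourages degradation without auxin.

2. Put the tag on a terminus the enzyme does not need. Consider capping the degron's outer end with Cup1, which can reduce basal loss. Do not assume another cap will do the same.

3. Measure background-subtracted fluorescence F without auxin, and calculate leak = 1 − F(receptor)/F(no receptor). The reference must carry the identical tagged enzyme, since tags alter signal.

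4. Add 1 mM of the auxin NAA to all three strains in early log phase. Follow F(t)/F(0) for several hours, as cytosolic proteins tend to clear more slowly than nuclear ones. The receptor-free strain shows how much NAA dims GFP by itself.

5. Keep the least leaky strain that clears the enzyme in time. If the fusion is too slow, try plain TIR1 with the capped degron.

6. Compare tagged and untagged strains without auxin for enzyme abundance and product formation. Tagging can change both even when the cells carry the fusion and grow well.

7. Try adding NAA before and after the diauxic shift. Early removal of a competing enzyme can help, but stopping growth before the production pathway is on can cost half the titre or more. Since your enzyme supports growth, include a late addition.

The receptor ranking comes from limited GFP reporter evidence and its cause is unknown, so let your own curves set the final schedule.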